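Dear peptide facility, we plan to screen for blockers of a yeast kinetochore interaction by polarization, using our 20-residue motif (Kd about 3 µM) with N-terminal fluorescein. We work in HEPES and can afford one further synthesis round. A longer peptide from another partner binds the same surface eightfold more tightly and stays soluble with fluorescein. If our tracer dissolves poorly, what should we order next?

Your assay rests on one labelled derivative, and an appendage can change how its carrier associates with everything around it. Enzyme tags, for instance, can hinder a bacterial protein's delivery into host cells from one end but not the other, possibly by masking a signal.

That might tempt you to move the fluorescein. But placing the dye away from a peptide's binding residues does not guarantee solubility, so you could waste your last round.

Your tracer needn't be the peptide you want to block. Order the longer peptide labelled, keeping its proven boundaries, and your motif unlabelled. Measure the new tracer's Kd and set protein to that value plus half the tracer concentration. Then titrate your motif to 60 µM as the displacement control.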